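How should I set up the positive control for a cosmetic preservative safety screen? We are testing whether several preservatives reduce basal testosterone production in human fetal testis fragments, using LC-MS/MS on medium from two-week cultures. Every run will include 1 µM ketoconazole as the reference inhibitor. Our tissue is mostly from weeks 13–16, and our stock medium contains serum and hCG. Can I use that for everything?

Make a batch without hCG or LH. Stimulation can conceal ketoconazole's partial block, so your positive control could look inactive. Give hCG (1 IU/mL) its own arm to demonstrate responsiveness. Tissue of that age should secrete enough testosterone unaided if you pool each fragment's 48-hour medium changes across 14 days. Score percentage inhibition as 100 × (1 − treated/same-donor vehicle mean). Findings differ among labs, so try vehicle and ketoconazole in both media before you commit to the screen.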